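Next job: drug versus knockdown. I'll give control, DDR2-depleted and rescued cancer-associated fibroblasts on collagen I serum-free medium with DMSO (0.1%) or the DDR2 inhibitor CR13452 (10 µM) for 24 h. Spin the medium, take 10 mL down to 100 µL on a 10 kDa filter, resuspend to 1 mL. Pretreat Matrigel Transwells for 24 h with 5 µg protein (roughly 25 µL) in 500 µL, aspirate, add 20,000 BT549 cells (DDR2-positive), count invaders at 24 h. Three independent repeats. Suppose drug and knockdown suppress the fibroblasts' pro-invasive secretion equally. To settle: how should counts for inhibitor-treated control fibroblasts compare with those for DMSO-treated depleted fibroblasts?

If this comparison misled despite well-behaved knockdown, rescue and DMSO controls, the likeliest hidden step would be inhibitor travelling with the conditioned medium. BT549 cells express DDR2, so direct inhibition could be mistaken for altered fibroblast secretion.

The dilutions show how much would reach them. Free inhibitor passes through a 10 kDa filter, so the 100 µL retentate remains at about 10 µM. Resuspension to 1 mL gives 1 µM, and putting 25 µL into 500 µL gives about 50 nM. That solution is aspirated before the cells arrive. If roughly 10–50 µL remains and is diluted into about 500 µL, exposure is around 1–5 nM, thousands of times below the treatment dose. The compound would need substantial cellular activity at low nanomolar concentrations to matter, which is unlikely for one used at 10 µM.

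Binding to retained proteins or Matrigel could raise that estimate. However, 5 µg of protein averaging 50 kDa is only about 0.1 nmol. Even one drug molecule on every protein would add only about 200 nM during pretreatment, and the drug would then have to stay through aspiration yet be released to the cells. Such efficient transfer is possible but improbable. Adding inhibitor to control conditioned medium just before filtration would test it directly.

Loading equal protein could also conceal a uniform fall in secretion, since the assay compares activity per microgram. That would separate the two groups only if drug and knockdown changed total protein output very differently, and nothing given suggests that they do.

Counts for inhibitor-treated control fibroblasts should therefore be about the same as those for DMSO-treated depleted fibroblasts, with both below the DMSO-treated control and rescued groups. Inhibitor should add little further suppression in depleted fibroblasts, and carryover is unlikely to shift the comparison appreciably.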